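Dear student,

Mirin's job in electron microscopy is to reveal how many reversed DNA replication forks a cell would otherwise destroy. You inhibit the degrading enzyme and count what reappears. Unfortunately, mirin also interferes with a rival way of restarting replication, so it may generate some of the forks it seems to save.

Embryologists have similar trouble using Smad6 to silence BMP signalling in sea urchins. A little too much also shuts down targets of Nodal, probably because the two signals use related proteins, and the embryo changes more than BMP loss would explain. Each reagent can make its nominal target look too important, which brings me to your project.

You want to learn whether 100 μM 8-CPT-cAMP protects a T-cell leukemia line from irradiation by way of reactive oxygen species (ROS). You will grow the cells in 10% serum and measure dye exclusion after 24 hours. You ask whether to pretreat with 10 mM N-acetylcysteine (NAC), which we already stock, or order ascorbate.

Either way, one compound's effect will serve as evidence about one process, and a second action on the same outcome would be invisible in the arithmetic. ROS take the place of the degrading enzyme or BMP. Cells killed by the treatment itself would be your surplus forks, persuading you that protection needs ROS when it might not.

Unlike the Smad6 problem, this one has no established safe lower dose. In B-cell precursor leukemia, NAC and 8-CPT-cAMP together cause heavy apoptosis without radiation. Ascorbate scavenges without that killing, so ROS removal is probably not responsible. For your T cells this remains a suspicion, but I would order ascorbate.

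Give 100 μM for an hour before the agonist, and check that ROS fall. First, though, compare vehicle, each compound and the pair in unirradiated cells at 24 hours, and accept the scavenger only if the pair is tolerated.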